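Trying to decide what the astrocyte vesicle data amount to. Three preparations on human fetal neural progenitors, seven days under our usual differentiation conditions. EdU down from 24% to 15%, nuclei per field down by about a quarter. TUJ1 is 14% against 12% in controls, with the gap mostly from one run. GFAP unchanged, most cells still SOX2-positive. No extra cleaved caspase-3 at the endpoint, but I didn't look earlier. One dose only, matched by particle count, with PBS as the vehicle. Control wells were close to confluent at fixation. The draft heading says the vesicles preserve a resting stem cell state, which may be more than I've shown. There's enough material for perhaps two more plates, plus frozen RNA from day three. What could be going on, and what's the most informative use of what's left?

You've shown reduced proliferation without a clear fate change in this medium and passage, and I'd make that the heading. Quiescence is possible, but so are slower cycling, senescence, early death, effects of co-isolated material or masked differentiation. Neurobasal/B27 or extended passaging can blunt fate responses to monocyte supernatant while proliferation still falls, though your system may differ.

Test reversibility first. Seed early-passage cells more sparsely, treat for seven days, wash, then replate at equal density with growth factors. Measure EdU after three days and differentiate sister wells. Recovery with normal neuron production supports a resting state, while persistent arrest suggests senescence. If you use Neurobasal, also compare it with KnockOut DMEM/F12 plus 2% B27, with and without vesicles. A vesicle-driven rise in day-seven TUJ1 or GFAP would undermine your draft heading.

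Use the second plate for three doses, vesicle-depleted supernatant and a mock isolation from unconditioned medium, reading EdU, counts and caspase-3 at 24 and 72 hours.

Before either, run qPCR on the RNA for MKI67, HES1, ID3, CDKN1A and CDKN1B, which costs no vesicles. Raised HES1, ID3 and CDKN1B would favour quiescence without proving it.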